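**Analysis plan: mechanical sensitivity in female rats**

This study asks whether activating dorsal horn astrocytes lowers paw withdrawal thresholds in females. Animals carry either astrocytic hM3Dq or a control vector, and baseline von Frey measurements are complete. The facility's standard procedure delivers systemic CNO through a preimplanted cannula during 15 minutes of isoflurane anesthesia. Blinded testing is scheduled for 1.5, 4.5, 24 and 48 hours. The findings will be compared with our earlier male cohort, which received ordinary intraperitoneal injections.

A hasty analysis could report unchanged thresholds as a sex difference when the dosing procedure had removed the effect. In males, touch and movement during early astrocyte activation appear to favor strengthening of nociceptive synapses, while their absence favors weakening. Anesthetized dosing can thus prevent hypersensitivity long after the animal wakes.

The primary analysis will therefore use habituated females injected awake and released immediately, alongside concurrent males treated identically. Both vector groups will receive CNO. Activity will be recorded for at least 15 minutes.

For each sex, dosing condition and time, we will calculate mean change from baseline in hM3Dq animals minus mean change in controls. Sexes will be compared only within a dosing condition, and pilot variability will set group sizes.

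Anesthetized groups will be secondary and never pooled with awake groups. Interpreting any null result will require verified expression and hypersensitivity in awake-dosed males.

Evidence in females is thin, and the synaptic depression may not occur in them. We will estimate their awake-versus-anesthetized difference directly.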